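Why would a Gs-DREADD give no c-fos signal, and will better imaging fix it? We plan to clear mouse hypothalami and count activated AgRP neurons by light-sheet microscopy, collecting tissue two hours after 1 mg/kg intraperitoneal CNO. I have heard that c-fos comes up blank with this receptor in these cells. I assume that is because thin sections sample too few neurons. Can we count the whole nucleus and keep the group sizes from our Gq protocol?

I would not count on a larger volume to rescue it. At your dose and time, Gs-DREADD activation in AgRP neurons produces no detectable c-fos increase, though it raises phosphorylated CREB (pCREB) and drives days of feeding. Gq-DREADD activation produces strong c-fos with no detectable pCREB increase. Sections reveal both of those increases, which makes sampling a doubtful explanation. The actual mechanism is still an open question. CREB does regulate Fos, but phosphorylating it is no assurance of a visible c-fos response.

Here is how I would proceed.

1. Let the mice feed freely. A 20-hour fast raises pCREB in these neurons with no drug at all, so reserve fasted mice for a separate positive control.

2. Pilot with about three receptor-expressing mice on CNO and three on saline, keeping your dose and collection time.

3. Section one side of each hypothalamus and stain adjacent sections for pCREB and c-fos, alongside tissue known to be positive for each. Clear the other side, and process fasted tissue with it to check that pCREB labelling survives your protocol and reaches the full depth.

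4. Identify cells by the receptor's fluorescent tag. If it is too faint, label it with an antibody.

5. Apply one threshold to all samples, and calculate for each mouse the percentage of receptor-positive cells that contain pCREB. The mouse is your replicate, however many cells you image.

6. Calculate group sizes from the pilot's CNO-minus-saline difference in pCREB and its variation between mice, using the imaging method you will use in the study. Your Gq numbers rest on a c-fos effect that you should not expect here. Any feeding experiment needs its own calculation.

7. Add reporter-only mice given CNO to the main cohort, to check for drug effects without the receptor.

8. Report c-fos as secondary, and never drop a mouse or the construct because it is missing.

If the cleared positive control stains well, go ahead with light-sheet counts of pCREB. Otherwise, count pCREB in sections.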